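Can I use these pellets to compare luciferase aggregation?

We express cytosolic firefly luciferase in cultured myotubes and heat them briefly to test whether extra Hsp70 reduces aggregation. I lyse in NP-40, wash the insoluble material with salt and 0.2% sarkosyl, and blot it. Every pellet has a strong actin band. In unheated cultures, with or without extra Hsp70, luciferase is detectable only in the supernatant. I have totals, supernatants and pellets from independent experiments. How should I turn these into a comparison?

A hasty verdict would reject these pellets because they contain actin, and you would throw away a usable experiment. Residual actin matters when the target normally binds the cytoskeleton. In that case, a gently washed pellet can be dominated by functional protein, and its signal may drop even though aggregates have increased. You would then need harsher washes that clear actin while sparing a known aggregate.

Your unheated cultures settle the matter. Their pellets contain plenty of actin but no detectable luciferase, in either condition. Normal luciferase is therefore not coming down with the filaments, and you can do the usual analysis.

1. Confirm that the samples started with equal amounts of protein and received the same heating, recovery time and washes.
2. Run the total, supernatant and pellet for both conditions on the same blot, with their unheated controls. Record what share of each fraction you load.
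3. Use a dilution series to check that the luciferase bands lie within the linear range, and subtract local background.
4. Divide each signal by the share loaded, so that a concentrated pellet is not overcounted.
5. Calculate the insoluble fraction as corrected pellet signal divided by corrected total signal. Check that pellet and supernatant together roughly account for the total.
6. Examine the totals themselves, because Hsp70 might also change how much reporter is present.
7. Compare insoluble fractions with and without extra Hsp70, pairing cultures from the same experiment. Report the difference and its confidence interval, counting each independent experiment once.

If the fraction falls while totals stay similar, you can conclude that less luciferase is in detergent-insoluble aggregates. As always, this assay misses small soluble oligomers. I would leave the extraction as it is, because making it more severe could wash away part of the heat-aggregated protein.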